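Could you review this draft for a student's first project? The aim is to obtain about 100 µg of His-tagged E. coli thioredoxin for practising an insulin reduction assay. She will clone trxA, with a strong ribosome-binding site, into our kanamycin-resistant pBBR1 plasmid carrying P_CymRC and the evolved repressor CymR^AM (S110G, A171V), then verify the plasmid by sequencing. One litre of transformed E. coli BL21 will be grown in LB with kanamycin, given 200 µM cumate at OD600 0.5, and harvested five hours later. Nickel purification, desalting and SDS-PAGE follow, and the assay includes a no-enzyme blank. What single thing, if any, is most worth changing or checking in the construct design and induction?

The required yield sets the standard for the design. A litre of BL21 grown in LB contains several hundred milligrams of protein, so 100 µg is only about 0.03% of the total. Even expression at 1%, with half lost during purification, would supply more than ten times the target. Thioredoxin is small, highly soluble and native to the host, so the modest copy number of pBBR1 is no obstacle.

A missing band could mean failed induction. However, CymR^AM is a cumate-responsive repressor, and cumate enters E. coli without an added transporter. The recalled working range for this variant reaches full induction at around 100 µM, making 200 µM reasonable, and the yield margin would absorb a substantial error in that figure. The promoter uses host RNA polymerase, so BL21 does not need DE3. Leaky expression is harmless for this protein. A missing or out-of-frame His tag would also leave the eluate empty, but the planned sequencing covers the tag along with the coding region.

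The assay registers turbidity as reduced insulin B chain precipitates, and other things could produce that signal. DTT reduces insulin slowly by itself, which the no-enzyme blank measures. Host thioredoxin and glutaredoxins are untagged and should largely wash through the nickel column, while substantial contamination would be visible on the gel. Imidazole and leached nickel could disturb the reaction, but desalting removes most of both. A strong band near 13 kDa together with precipitation well ahead of the blank would therefore be good evidence of active recombinant thioredoxin.

Finally, 100 µg is about 8 nmol, enough for roughly 15 reactions of 100 µL at 5 µM, which is adequate for practice.

The risk of obtaining too little active protein is low, and nothing in the construct or induction warrants a change or an extra check. The student should proceed as drafted.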